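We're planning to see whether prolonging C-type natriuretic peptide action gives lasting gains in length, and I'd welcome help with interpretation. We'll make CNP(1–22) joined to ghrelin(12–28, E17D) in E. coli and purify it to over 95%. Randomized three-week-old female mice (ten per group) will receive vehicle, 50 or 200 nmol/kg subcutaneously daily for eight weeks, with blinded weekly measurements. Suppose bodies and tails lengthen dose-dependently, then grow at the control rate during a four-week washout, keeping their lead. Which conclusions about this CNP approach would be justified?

Let's start with the amounts. The peptide is roughly 4.3 kDa, so we are giving about 0.2 or 0.9 mg/kg, plausibly enough for nanomolar plasma peaks against picomolar endogenous CNP. Could the ghrelin portion then drive growth hormone release? Activation of its receptor depends on ghrelin's N-terminal residues and the acyl group on serine 3. Residues 12–28 contain neither, and E. coli would not supply that modification. Even at these doses, CNP acting through NPR-B in the growth plate is much the likelier cause.

Next we compare the clocks. Native CNP disappears within minutes, and even if the fusion lasted hours, it would be gone in the first days of a 28-day washout. Growth-plate cells turn over in days, so lingering drug cannot reasonably explain the retained lead.

Does growth run out before we can see a rebound? We treat from three to eleven weeks of age and follow to fifteen, when controls are adding only a few millimetres a month, as a rough estimate. That makes subtle slowing hard to detect, but it also leaves little growth with which controls could catch up. If treatment had simply spent the growth plates early, we would expect treated mice to slow first and the gap to narrow. We instead have parallel growth. Mouse plates remain open, so some later narrowing is possible, but loss of a clear lead is unlikely.

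We can conclude that this analogue increases body and tail length dose-dependently in young female mice, and that the gain persists for four weeks off treatment, to near adult size, without evident compensatory slowing. The acceleration ends with dosing while the added length remains. That supports the approach, although measuring how much the extension improves on ordinary CNP would require an equimolar CNP(1–22) group and exposure data. Lifelong persistence, bone quality and human final height remain untested.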